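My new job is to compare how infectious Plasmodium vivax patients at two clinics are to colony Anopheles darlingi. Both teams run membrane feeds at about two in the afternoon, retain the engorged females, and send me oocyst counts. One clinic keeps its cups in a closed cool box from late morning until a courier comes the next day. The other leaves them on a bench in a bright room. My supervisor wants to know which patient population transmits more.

I could easily mistake the cool box for more infectious patients. Darkness around feeding increases P. falciparum oocyst prevalence and load in Anopheles coluzzii, despite matched timing and similar meals. Keeping only engorged females is therefore no safeguard.

I'll have both clinics follow one schedule: three dark hours beforehand, foil while feeding, about 18 hours in identical opaque boxes, then 12:12. My species are untested, so I'll also split cups fed on the same blood between dark and light in one incubator over several feeds, expecting more infection in the dark.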